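When two molecules seek one site, each one's apparent strength depends on the other. Certain fungicides block a respiratory enzyme where its electron carrier, quinone, binds. Assays that supply extra quinone make these inhibitors look weak, however often they are repeated. The cure is to leave the added competitor out.

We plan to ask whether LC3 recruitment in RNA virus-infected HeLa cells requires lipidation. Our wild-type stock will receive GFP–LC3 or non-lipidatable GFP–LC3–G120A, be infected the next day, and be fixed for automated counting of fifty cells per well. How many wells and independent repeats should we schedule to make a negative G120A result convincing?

This design also measures binding with a rival present, which can bias every repeat alike. G120A stands where the fungicide does, and endogenous lipidated LC3 where the quinone does, so replication could simply make us confident in a false requirement. Here competition is only a plausible explanation, and the rival must be removed genetically.

G120A can stay diffuse in wild-type cells although the same infection recruits it in ATG5 knockouts. No number of wild-type wells settles the question, so schedule as follows.

1. Obtain an ATG5 knockout and its parent. Confirm that the knockout lacks LC3-II even after chloroquine.
2. Allow twelve groups per repeat: both lines, each reporter, and mock treatment, infection or two hours of starvation.
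3. Subtract each combination's mock count, and choose the number of repeats from the variation in those differences.
4. Report a requirement only if infection recruits normal GFP–LC3 in parental cells and neither reporter in knockouts that still form the target membranes.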